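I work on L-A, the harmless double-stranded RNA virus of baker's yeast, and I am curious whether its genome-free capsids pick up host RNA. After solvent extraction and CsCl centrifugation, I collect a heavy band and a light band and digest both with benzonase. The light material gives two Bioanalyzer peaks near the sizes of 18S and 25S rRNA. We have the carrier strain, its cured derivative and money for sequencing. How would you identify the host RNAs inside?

Ordinarily one would sequence the light band and call the reads packaged, but this overstates packaging. Cellular RNA can come through solvent, CsCl and benzonase with no capsid present, and it can swamp the contents of nearly empty shells. Your peaks may be exactly that.

The first two steps below matter most.

1. Confirm that the cured strain lacks capsid protein. Harvest matching numbers of cured and carrier cells on three occasions and purify them together.
2. Stand the tubes side by side and withdraw cured-strain fractions level with both bands, however blank they appear. Each density has its own background, which buffer or unfractionated RNA cannot represent.
3. Give all fractions the same dialysis, benzonase, extraction and sequencing. Write down yields, as autoscaling makes even tiny peaks look impressive.
4. Compare each band with its cured counterpart in edgeR. Enrichment is roughly carrier counts per million (CPM) over cured CPM. Initially keep transcripts with CPM above 1 in two or more samples, mean particle log2 CPM above 0.5, enrichment of eightfold or more and Benjamini–Hochberg adjusted p under 0.01. Be stricter if cured replicates yield hits against each other.
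5. Measure rRNA and candidates by RT-qPCR from equal fraction volumes. If viral reads fill three quarters of a library, host CPM drops fourfold.
6. Before claiming selectivity, sequence both strains' total RNA to check abundance and induction.
7. Look for cellular complexes in both strains' fractions by electron microscopy. Classify at least 100 particles per preparation as full, empty or indeterminate, since a few full ones could supply much of the RNA. Reband, and suspect carryover if RNA per unit of capsid protein plunges.
8. Disrupt the capsids and see whether candidates become digestible. Include cured fractions, because disruption can expose RNA in cellular complexes too.

Describe anything unenriched as indistinguishable from background, without ruling out indiscriminate capture. Support for this approach is narrow and the background's carrier is unknown, so let your cured fractions show what happens in yeast.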